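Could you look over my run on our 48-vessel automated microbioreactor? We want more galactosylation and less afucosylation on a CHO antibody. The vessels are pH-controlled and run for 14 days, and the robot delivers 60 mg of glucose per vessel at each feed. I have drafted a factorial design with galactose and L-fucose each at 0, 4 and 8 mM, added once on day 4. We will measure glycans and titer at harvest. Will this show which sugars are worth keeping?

Redefine both factors as fractions of the sugar feed, taking out as much glucose as you put in test sugar. Small additions over full glucose can make useful precursors look inert, and a factorial model cannot recover an effect that none of its levels produces.

1. Set galactose at 0, 10, 21, 42 and 83% by mass, and fucose at 0, 8, 17, 33 and 67%. Run each alone, then choose combinations totaling less than about 85%. Replicate the glucose-only control.
2. Program each sugar as its fraction times 60 mg, with glucose making up the balance. For 42% galactose and 17% fucose, that means 25.2 mg galactose, 10.2 mg fucose and 24.6 mg glucose. Divide by stock concentration for volumes, which are 252, 102 and 246 µL from 100 mg/mL stocks.
3. Deliver the mixture at every sugar feed from day 4.
4. Track residual glucose, viability and osmolality. Automatic glucose top-ups would alter your ratios, so disable them and reduce the replacement wherever glucose runs out. Fucose provides little energy.
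5. Subtract high-mannose glycans from total afucosylated glycans, then normalize this complex afucosylation to the controls. Fucose can lower both groups.
6. Pick the smallest fractions that reach your target with acceptable titer. Expect the best fucose level near the middle, since high levels can cost about a fifth of the titer.
7. Confirm the choice with your production line in pH-controlled bench reactors, as effect sizes can change with line and vessel.

Experience with this approach is mixed across labs, and competition with glucose is unproven because dose and timing change too. Check it by reserving vessels for the same test sugar amounts and schedule with all 60 mg of glucose. If they respond equally, your line does not need the glucose reduction.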